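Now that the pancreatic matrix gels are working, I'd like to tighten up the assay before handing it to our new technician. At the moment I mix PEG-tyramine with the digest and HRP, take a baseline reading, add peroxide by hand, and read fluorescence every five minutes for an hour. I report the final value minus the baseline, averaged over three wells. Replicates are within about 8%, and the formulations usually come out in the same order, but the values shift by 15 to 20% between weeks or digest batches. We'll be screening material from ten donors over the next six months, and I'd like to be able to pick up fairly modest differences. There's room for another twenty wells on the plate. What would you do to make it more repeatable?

I'd put the same reference on every plate and report each donor relative to it. Make one large pooled digest, and freeze enough single-use aliquots at -80°C for the whole study, with spares.

Use the twenty wells for four of that reference, three of PEG-tyramine without digest, three of a stable fluorophore such as quinine sulfate, two buffer blanks, and eight for digest-only wells with HRP and peroxide, plus no-peroxide controls. If quinine shifts, suspect the reader. If PEG-tyramine shifts but quinine doesn't, suspect reagents or handling. If only the digests shift, look at their preparation.

Peroxide is my first suspect for weekly drift. Dilute it fresh each day and check the stock at 240 nm, using an extinction coefficient of 43.6 per molar per cm. Aliquot single lots of HRP and PEG-tyramine, fix the gain and temperature, and start reactions with a multichannel pipette. For batch variation, standardize digestion time, matrix concentration and final pH, which strongly affects the fluorescence.

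HRP and peroxide can also lower a digest's own fluorescence early on, which baselines and no-peroxide controls miss. Check each donor's digest-only wells for a dip, and record the drop from baseline to minimum. The loss may differ inside a gel, so if adding the drop back changes a donor comparison, treat that difference as unresolved.

Keep your endpoint if the curves have flattened, but average the last three readings. Run two or three independent digests per donor on different days, as those will help more than extra wells.

Before screening, have the technician run the reference on three days alongside a sample with deliberately 10% less PEG-tyramine. That will show whether modest differences are detectable.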